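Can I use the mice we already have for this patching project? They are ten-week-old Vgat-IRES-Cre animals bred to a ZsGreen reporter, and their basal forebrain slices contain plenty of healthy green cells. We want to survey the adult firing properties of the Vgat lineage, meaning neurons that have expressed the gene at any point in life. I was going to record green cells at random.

Yes, go ahead with those mice. A cross causes trouble when green is taken to mean that a neuron is GABAergic now. The reporter stays on after Cre expression at any age, and this cross can mark most basal forebrain cholinergic neurons. Someone studying adult GABAergic cells should therefore inject about 30 nl of Cre-dependent AAV into adults and record four weeks afterward. ChAT crosses, by contrast, are usually about as specific as virus here, although both need confirmation by ChAT staining.

Your population is defined by having ever expressed Vgat, and that history is what a cross reports. A cholinergic neuron that expressed Vgat early in life belongs in your sample. Adult injection would miss cells that had since switched the gene off.

Cut 250 µm coronal slices in cold NMDG solution, sample green cells as planned, and describe them as Vgat-lineage neurons. Labeling is not identical across labs or animals, so look over each brain as usual and set aside any with an obviously aberrant pattern.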